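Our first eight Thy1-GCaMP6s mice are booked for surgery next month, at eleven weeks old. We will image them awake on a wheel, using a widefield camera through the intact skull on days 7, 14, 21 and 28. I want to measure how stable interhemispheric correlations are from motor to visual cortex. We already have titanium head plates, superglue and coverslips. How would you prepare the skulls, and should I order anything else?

Order Norland Optical Adhesive 61. Superglue and methacrylate cements self-cure, often leaving uncorrectable blind spots, and every lost pixel also costs you its mirror partner. NOA61 lets you fix flaws first.

Spot it centrally on dry bone, position the coverslip and feed in more from the edge. Once magnification shows no bubbles, cover the eyes and UV-cure. Buy no clearing reagents, as EDTA adds no detectable vessel detail and urea/detergent windows generally worsen within weeks.

Not every lab sees this advantage, so photograph your windows at surgery and weekly to confirm it.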